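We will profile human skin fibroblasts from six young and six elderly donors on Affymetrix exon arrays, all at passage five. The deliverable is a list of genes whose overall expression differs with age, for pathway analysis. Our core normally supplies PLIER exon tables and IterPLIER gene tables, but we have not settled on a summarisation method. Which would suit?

Those two tables invite caution, because they respond unequally to a change in expression. When one such measure is used to correct another, the difference survives as a false effect. In a splicing index, IterPLIER's larger gene changes make exons seem skipped in up-regulated genes and included in down-regulated ones, which is why splicing work should use RMA at both levels and check for a trend with fold change.

That artefact requires subtracting gene from exon, however, and your deliverable involves no such step. For detecting differential gene expression, IterPLIER and RMA perform similarly. Accept the core's usual IterPLIER gene table, compare the age groups on the log scale, control the false discovery rate, and take the resulting list into your pathway analysis.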